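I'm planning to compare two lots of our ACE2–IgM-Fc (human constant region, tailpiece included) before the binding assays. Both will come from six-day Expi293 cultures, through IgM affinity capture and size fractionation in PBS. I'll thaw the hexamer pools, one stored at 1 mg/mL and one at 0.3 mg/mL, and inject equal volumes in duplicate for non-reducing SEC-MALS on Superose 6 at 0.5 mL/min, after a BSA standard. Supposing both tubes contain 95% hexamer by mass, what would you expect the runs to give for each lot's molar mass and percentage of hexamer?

Let me start with the mass. Each chain should be roughly 120–140 kDa including glycans, depending on your construct boundaries. A hexamer has six two-chain units, so twelve chains come to around 1.5–1.7 MDa, which Superose 6 can handle.

The obvious difference between the tubes is concentration. Could the dilute lot fall apart, especially with further dilution on the column? That would need a reversible assembly with a dissociation constant near these concentrations. With the tailpiece present, IgM subunits are joined by disulfides, and your run is non-reducing, so a roughly threefold dilution shouldn't shift the distribution.

Nor should it shift the calculated mass. MALS uses scattering divided by the concentration measured in each slice, and nonideality is negligible this dilute. A 100 µL injection, for example, would load 30 µg of the weaker lot, which is plenty for something this large. Its minor peaks will be noisier, but the main peak should be well defined. The percentage comes from relative UV or refractive index peak areas, so the amount loaded cancels out.

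I'd expect both lots to give the same molar mass within a few percent, roughly 1.5–1.7 MDa, and about 95% hexamer, with the 0.3 mg/mL lot showing peaks about 30% as large at the same elution volume.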